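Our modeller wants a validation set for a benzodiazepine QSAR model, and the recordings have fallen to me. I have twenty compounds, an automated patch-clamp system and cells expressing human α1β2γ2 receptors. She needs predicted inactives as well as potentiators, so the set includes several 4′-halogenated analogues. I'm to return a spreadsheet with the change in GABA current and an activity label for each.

A flat curve at this receptor can belong to two kinds of compound. Some stay flat when flumazenil is added. Others, including certain 4′-halogenated benzodiazepines, then reduce the current by roughly a third. If I label both kinds "inactive", the model gets credit for calling an inhibitor inert.

I can't sort them by eye, either. The halogen doesn't guarantee this behaviour, and 4′-fluorodiazepam, for instance, inhibits without any antagonist. So each apparent negative costs me one additional curve.

My order of work will be as follows.

1. I'll lay out paired series from 0.96 to 3000 nM, one without flumazenil and one with 3000 nM, for at least four independent experiments.

2. I'll deliver each concentration first without GABA, to let it act fully, and then with 2 µM GABA, about EC10. The flumazenil series needs antagonist in both additions.

3. I'll make sure that flumazenil blocks diazepam's potentiation, and scale each series to its own vehicle wells.

4. I'll flag anything that pulls the current under the GABA-plus-flumazenil baseline.

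5. For flagged compounds, the same cells will see GABA, then GABA and flumazenil, then both with 3000 nM compound. Wells kept in flumazenil without compound for the same duration will supply the rundown correction.

6. I'll accept the drop if the final current is clearly smaller than both previous ones. If it only erases an increase from flumazenil, I'll rerun it using an antagonist with no baseline effect.

It's tempting to annotate these as potentiators whose action is cancelled at a second site. That explanation hasn't been demonstrated, and my curves can't settle it, so it stays out of the validation labels.

I'll send two response columns, one for each condition. Confirmed drops will get their own class, "inhibition in the presence of flumazenil", and only compounds flat in both columns will serve as negatives.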